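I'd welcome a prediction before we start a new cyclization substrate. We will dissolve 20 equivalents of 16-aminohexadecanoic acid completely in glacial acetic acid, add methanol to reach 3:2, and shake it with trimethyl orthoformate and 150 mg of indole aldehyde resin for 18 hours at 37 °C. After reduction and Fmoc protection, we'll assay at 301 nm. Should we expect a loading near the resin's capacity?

So long a chain raises fears about solubility, but dissolving it fully in acetic acid deals with that.

Less obviously, your drying agent is itself a reagent, with all night to meet the two groups you want joined. When a helper has side reactions open to it, it can take away more than it gains by shifting the equilibrium. With orthoformate, the candidates are consumption of amine and acetal formation on the resin, although neither has been shown to be responsible.

So expect a low loading, around one third of what this solvent can deliver. That figure is thinly supported and may differ for C16, and I can't give you a value in mmol/g. You could easily blame the long chain for an avoidable loss.

The free amino acid loads about three times better over a large excess of 3 Å molecular sieves, acid notwithstanding. Omit the orthoformate, and pour your solution, in 7.5 mL of acetic acid, onto the resin and 5 g of sieve beads in 5 mL of anhydrous methanol. Keep your time and temperature. Decant the resin off the sieves before adding 30 equivalents of NaBH3CN, and reduce for 18 hours, vented in the hood for hydrogen and HCN. Wash with methanol until all the dust is gone, or its weight will depress your assay.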